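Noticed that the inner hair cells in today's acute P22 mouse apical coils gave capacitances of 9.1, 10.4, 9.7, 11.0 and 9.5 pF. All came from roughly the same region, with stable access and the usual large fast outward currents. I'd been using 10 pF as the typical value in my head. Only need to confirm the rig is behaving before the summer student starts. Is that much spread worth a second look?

No, that spread is normal. Your five cells average 9.9 pF with a standard deviation of about 0.8 pF, right where mature apical mouse inner hair cells should be. Small differences in cell size and in how the transients are cancelled easily account for it. With stable access and the usual large, fast outward currents, the rig is behaving, and 10 pF remains a good working figure.

Save one of today's recordings with its amplifier settings as a reference for the student. Running the model cell together on their first day is also useful practice, and gives them a way to tell rig trouble from a poor preparation.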